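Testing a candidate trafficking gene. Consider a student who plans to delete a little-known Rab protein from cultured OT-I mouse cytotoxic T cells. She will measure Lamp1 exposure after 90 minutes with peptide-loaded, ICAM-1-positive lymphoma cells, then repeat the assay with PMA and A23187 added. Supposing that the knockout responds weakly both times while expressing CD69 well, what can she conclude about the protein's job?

She cannot yet assign it to granule traffic. These drugs elicit plenty of CD69 but only modest Lamp1, and vigorous degranulation still requires antigen and LFA-1. Her knockout may simply bind targets badly.

Because findings vary among laboratories, she should compare drugs alone with drugs plus targets in control cells. A near-maximal response to drugs alone supports the granule interpretation. If targets add much more, she should mix differently labelled T cells and targets and divide double-positive events by all T cell events. If the knockout forms fewer conjugates, she should investigate adhesion first.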